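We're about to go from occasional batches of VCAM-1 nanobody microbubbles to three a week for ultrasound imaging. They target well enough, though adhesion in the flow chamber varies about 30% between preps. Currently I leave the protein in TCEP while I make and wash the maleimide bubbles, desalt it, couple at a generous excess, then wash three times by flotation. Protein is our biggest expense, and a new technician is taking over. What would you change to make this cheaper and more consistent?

I would fix the reduction time and dose protein by measured bubble surface area. At present, both reduction and protein excess probably vary with each prep.

1. Standardise reduction. Try two to five equivalents of TCEP for 30 minutes. If you keep a large excess, start with 5 minutes at room temperature or 15 on ice, since longer exposure can open the internal disulfide and anchor the protein at three sites. On SDS-PAGE, the conjugate should run about 3 kDa above free nanobody with a PEG2000 lipid, while about 9 kDa suggests over-reduction. Ideally, reduce one large lot, desalt into buffer with 1 mM EDTA and freeze single-use aliquots at minus 80 °C. Confirm binding and about one thiol per protein after thawing.

2. Count and size the washed bubbles. Couple at a fixed concentration, at pH 6.5 to 7.0, and at a fixed time after lipid hydration, because maleimide hydrolyses.

3. Titrate protein downwards. Split one batch across your current dose, a half, a quarter and an eighth, then work just above where adhesion falls. This is probably your biggest saving.

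4. Specify the washes. Quench with cysteine, then fix the spin, volume and time, for example 300 g for two minutes. Flotation selects for size, which affects adhesion.

5. Set release limits for count, diameter and adhesion at matched bubble numbers.

Run one prep three times in the flow chamber first, since some of that 30% may be assay noise. Then have the technician make three batches alongside you. If variation persists, try incorporating a bulk-prepared nanobody-lipid conjugate, provided it survives bubble formation.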